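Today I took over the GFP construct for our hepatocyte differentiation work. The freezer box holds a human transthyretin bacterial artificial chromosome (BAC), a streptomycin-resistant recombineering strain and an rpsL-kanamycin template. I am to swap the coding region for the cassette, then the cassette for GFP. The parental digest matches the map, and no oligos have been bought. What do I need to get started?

First I need to choose which way the cassette faces. My instinct is to match the gene, since the cassette drives itself and will disappear anyway. But bacteria must maintain that intermediate, and at this locus the matching direction has failed while the opposite is recoverable. Nobody knows why, and the precedent is narrow, so at a new locus I would try both. Here I will reverse it.

Reading the cassette from its promoter, I will append the reverse complement of its final 24 bases to the 50 sense bases preceding the start codon. For the other primer, I will append its first 24 bases to the reverse complement of the 50 following the stop codon.

My junction PCRs must expect the kanamycin end upstream. Positives get a pulsed-field digest, then transfer into fresh streptomycin-resistant cells under backbone and cassette selection. If the digest and streptomycin sensitivity survive regrowth, I will restore recombineering and exchange in GFP, facing along the gene, under streptomycin selection. Then I will retransform, digest and sequence.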